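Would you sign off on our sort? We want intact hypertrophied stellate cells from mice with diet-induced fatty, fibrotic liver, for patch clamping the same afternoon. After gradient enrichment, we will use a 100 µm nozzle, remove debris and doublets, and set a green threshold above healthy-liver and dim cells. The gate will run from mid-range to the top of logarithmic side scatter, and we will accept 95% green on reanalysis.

One thing needs changing: your gate is open at the top, as though more signal always meant more of what you want. With an indirect measure, the top may hold spoiled material instead. Reanalysis for a marker that both kinds carry will approve either.

Among green hypertrophied cells, those with the greatest side scatter mostly turn out opaque, with diffuse fluorescence in place of droplets. Damage is the likely but unproven reason. You could meet your 95% criterion and still spend the afternoon searching for cells fit to patch.

Keep the nozzle and threshold, but close the gate from above. Replot side scatter on a linear scale, using the 561 nm laser if your instrument allows, and sort trial samples of the medium and high bands. Count 100–200 cells each by phase contrast and green fluorescence, and put the upper edge where opaque cells start to outnumber the rest. Collect the medium band, expecting roughly half to be intact, and patch only cells with clearly separate droplets.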